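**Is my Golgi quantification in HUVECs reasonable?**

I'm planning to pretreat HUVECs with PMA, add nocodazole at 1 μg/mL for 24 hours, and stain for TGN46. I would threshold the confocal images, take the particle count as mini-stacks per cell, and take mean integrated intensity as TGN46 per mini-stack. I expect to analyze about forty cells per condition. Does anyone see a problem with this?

Report both numbers per object unless you verify what the particles contain. This treatment can leave HUVEC mini-stacks paired as well as single, so your plan risks undercounting stacks and overstating TGN46 in each.

About half the objects can be two stacks long under your conditions, but don't just divide by 1.5. Many could be large singles or blurred, and other labs' results are mixed, so test your own preparation.

Make an unbinned scatter plot of length against integrated intensity, and measure beads for blur. Look for a second population at about twice the length and brightness, then confirm some by super-resolution or EM. One tight population of verified singles needs no adjustment. With a continuous spread, keep per-object values or count resolved stacks.

If you confirm pairs, first try dividing each cell's total particle signal by the sum of max(1, round(L/l)). L is particle length, and l is single-stack length, calibrated from a starting value of 0.6 μm. The accuracy is uncertain, so vary l and your threshold, cross-check against single-sized particles, and publish your measured pair fraction alongside the estimate.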